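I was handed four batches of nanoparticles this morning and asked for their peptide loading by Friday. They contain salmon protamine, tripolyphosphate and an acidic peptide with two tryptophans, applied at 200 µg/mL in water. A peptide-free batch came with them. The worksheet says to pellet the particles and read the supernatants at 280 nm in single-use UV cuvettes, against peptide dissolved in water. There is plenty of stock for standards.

An acidic peptide, protamine and plain water standards make me pause. On reversed-phase HPLC, some of such a peptide can be left in the instrument and turn up in the next run, mostly when there is little protamine with it. Standards then respond differently from supernatants, and loading comes out too low. In that setting I would add the same protamine spike to standards and separated supernatants, starting at 75 µg/mL, and look for peptide in a following blank.

But these readings are taken in single-use cuvettes. There is no injector, tubing or column shared between samples, so nothing can be held over from one reading to the next. I have no reason to add protamine, and I will follow the worksheet.

1. I will spin down all the batches, including the peptide-free one, transfer the liquid and spin again. Leftover particles would scatter light and bring bound peptide into the reading.
2. I will make five standards in water, in independent duplicates, reaching 200 µg/mL so that they cover even a batch that bound nothing.
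3. I will zero on water and read each solution at 280 nm in a new cuvette, diluting any that exceed the linear range.
4. I will subtract the reading of the peptide-free supernatant from those of the other supernatants. Salmon protamine lacks tryptophan and tyrosine, so I expect this background to be small.
5. I will fit absorbance against standard concentration and convert the corrected readings into free peptide, allowing for any dilution.
6. I will calculate loading (%) as 100 × (1 − free concentration / 200 µg/mL) and report each batch with the spread of its replicate readings.

The ordinary calibration suits this job, so the next thing to do is book the centrifuge.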